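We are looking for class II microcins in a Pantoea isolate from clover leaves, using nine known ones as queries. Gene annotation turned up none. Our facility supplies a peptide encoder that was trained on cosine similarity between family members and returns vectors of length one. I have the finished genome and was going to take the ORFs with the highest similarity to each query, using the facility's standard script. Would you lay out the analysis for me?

Your encoder was trained on cosine similarity and gives every vector the same length, so the standard cosine search is the right one to use.

The metric becomes a concern with mean-pooled ESM-1b embeddings, whose lengths vary. There, cosine can overlook a divergent peptide in a whole genome with every query, perhaps because length carries useful information, and Manhattan or Euclidean distance on raw vectors is preferable. Your vectors have no length differences to lose. Their squared Euclidean distance equals 2 − 2 cos θ, so switching to it would return exactly the same order.

1. Extract all ORFs of 30–150 residues from the six frames, since annotation software can skip microcin genes.
2. Encode the ORFs and the nine full-length queries with identical settings.
3. Calculate the dot product of each query with each ORF, which here equals the cosine, and sort from highest to lowest.
4. Add the known microcins to the complete ORF collection and check that they retrieve one another within the top five, leaving out self-matches. Findings on metrics differ from lab to lab, so this check is worthwhile with any encoder.
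5. Plot the best 50 scores for each query. Favour ORFs that come first or second for several queries and stand clear of the remainder.
6. Examine these for a double-glycine-type leader of 15–18 residues, hydrophobic residues at −4, −7 and −12 from the cleavage site, and about 12–26% glycine. Look for a neighbouring peptidase-containing ABC exporter and membrane fusion protein.

Some hits will be false, and the convincing ones still need experimental confirmation. If none survives, search for the exporter separately, because finding it would suggest an overlooked microcin. Provided the control passed, you can then report that no microcin was detected.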